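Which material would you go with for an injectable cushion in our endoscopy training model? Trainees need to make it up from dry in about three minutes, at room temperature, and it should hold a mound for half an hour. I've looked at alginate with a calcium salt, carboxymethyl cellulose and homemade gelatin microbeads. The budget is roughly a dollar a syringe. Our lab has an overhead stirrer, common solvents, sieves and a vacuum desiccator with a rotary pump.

I'd use carboxymethyl cellulose. It costs pennies, needs no manufacturing and won't set in the needle. Its weakness is lumping, which blending with sugar largely prevents.

1. Sieve a medium viscosity grade to below about 150 µm. Blend 100 mg with 500 mg of caster sugar and store it capped in a 10 mL Luer lock syringe.
2. Have trainees connect a second syringe holding 5 mL of water with blue food dye.
3. Pass it back and forth 30 times, rest it for a minute, then give it 20 more passes.
4. Inject 2 to 3 mL, using a small syringe for better pressure.

That gives about 2%. Try 1, 1.5 and 2% through your full-length endoscopic needle, ideally 19 to 21 gauge, and pick the weakest that holds for thirty minutes in your model. Needle resistance is likely to be your limit.

If the mound slumps, switch to 1% alginate followed by a little 1% calcium chloride, flushing with saline between them. It holds its shape well, but the alginate is best dissolved beforehand.

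Gelatin microbeads are worth trying if you need both a firmer cushion and a strictly dry start. They swell quickly into a paste and you have the equipment, but expect a couple of days per batch and some work to prevent clogging. Air dry them for 24 hours at 25 °C and about 25% humidity. Skip the vacuum desiccator, since high vacuum can slow their wetting and you only have three minutes.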